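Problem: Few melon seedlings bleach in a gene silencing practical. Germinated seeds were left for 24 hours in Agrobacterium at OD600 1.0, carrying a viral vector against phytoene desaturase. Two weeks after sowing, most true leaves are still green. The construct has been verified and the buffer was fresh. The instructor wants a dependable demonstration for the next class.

Mostly green trays can arise when seeds spend hours at a bacterial density meant for leaf infiltration. Long soaks often silence best with far fewer bacteria, so strengthening the inoculum can backfire. Repeat the one-day soak at OD600 0.4 (stock volume = final volume × 0.4 ÷ stock OD600), without adding vacuum or surfactant. Your melon's optimum is uncertain, so run replicates from 0.2 to 1.0 in steps of 0.2, with matching empty-vector controls. Adopt the density yielding the most healthy, bleached seedlings per seed treated.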